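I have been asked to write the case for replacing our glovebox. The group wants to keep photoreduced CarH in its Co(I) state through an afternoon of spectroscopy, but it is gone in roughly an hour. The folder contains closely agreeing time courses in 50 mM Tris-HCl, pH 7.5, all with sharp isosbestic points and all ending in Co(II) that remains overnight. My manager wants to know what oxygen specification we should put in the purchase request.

Even under anaerobic conditions, Co(I) on CarH becomes Co(II) faster in Tris than in phosphate. An hour is about what I should expect in this buffer, so I cannot turn that time into an oxygen specification. Agreement between runs is no help, because they all shared the solution.

The product also matters. Plentiful oxygen takes Co(I) to Co(III), and air oxidises Co(II) within minutes. Ours survives overnight, which argues against a substantial leak without excluding trace oxygen.

Before requesting money, I will split one preparation and exchange half thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Both halves will go into our present box with matched pH, ionic strength, temperature, degassing and light exposure. I will fit each 388 nm trace to A(t) = A∞ + ΔA·exp(−kt). If phosphate slows the loss, I will add Tris back and see whether k rises with it.

No established factor predicts the gain. I will calculate the surviving fraction, exp(−kt), for our afternoon from the measured phosphate rate, and then decide whether we need equipment.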